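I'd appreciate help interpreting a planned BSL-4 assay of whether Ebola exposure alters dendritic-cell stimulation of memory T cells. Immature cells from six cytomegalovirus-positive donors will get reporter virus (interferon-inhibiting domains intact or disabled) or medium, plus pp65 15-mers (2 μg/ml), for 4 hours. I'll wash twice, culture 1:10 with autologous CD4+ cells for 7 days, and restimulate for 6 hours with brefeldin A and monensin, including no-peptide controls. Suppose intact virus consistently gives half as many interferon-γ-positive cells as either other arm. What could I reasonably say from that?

My first question is whether adding peptide alongside virus could create the difference. These 15-mers load onto class II molecules with little processing, and I see no good reason for 2 μg/ml to alter infection appreciably. Every arm shares the timing, so it would need to affect one virus selectively to produce a twofold gap, which seems unlikely. It does mean I am testing stimulation by already loaded cells, rather than antigen processing during established infection.

I also wonder whether intact virus spreads further or kills more dendritic cells over seven days. That could plausibly account for a halving, but it would be a route by which exposure reduces stimulation, so it limits the mechanism I can claim without undoing the finding. Reporter positivity and viable dendritic-cell counts would help distinguish these routes.

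With backgrounds subtracted, I would say that exposing dendritic cells to intact Ebola virus roughly halves the pp65-specific, interferon-γ-producing CD4 recall response in these cultures, and that the reduction depends on intact interferon-inhibiting domains. The medium arm shows that this is a real fall below baseline, rather than just enhancement by the mutant. I would leave open whether it reflects impaired maturation, dendritic-cell loss, or reduced T-cell expansion or function.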